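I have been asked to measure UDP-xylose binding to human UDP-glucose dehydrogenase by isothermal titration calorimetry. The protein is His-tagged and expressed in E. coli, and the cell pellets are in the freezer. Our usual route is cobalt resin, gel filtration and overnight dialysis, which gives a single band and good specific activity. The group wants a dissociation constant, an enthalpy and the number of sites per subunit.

A titration counts available sites, so I need mine to start empty. This enzyme leaves E. coli with roughly three quarters of its subunits holding UDP-4-keto-xylose, a UDP-xylose mimic that stabilizes the inactive hexamer. Salt, gel filtration and dialysis leave it there. I would be measuring displacement, with a distorted affinity, enthalpy and stoichiometry. Neither the gel nor maximal activity would warn me.

I must therefore strip it on the column. With 50 mM Na/K phosphate, pH 7.8, as my base buffer, I will load the lysate and take each wash to baseline.

1. I wash with base buffer containing 300 mM NaCl and 5 mM imidazole.
2. I follow with base buffer containing 1 M NaCl, then base buffer containing 10% glycerol.
3. I run **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the nucleotide peak at 260 nm has passed. Twenty column volumes is my first guess. This bottle gets no glycerol, which would complex borate and lower the pH.
4. I elute with base buffer containing 300 mM imidazole and dialyze.

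Before booking the calorimeter, I need proof of removal. I will scan an imidazole-free aliquot at about 7 mg/mL, boil it for one minute, cool it, spin it and scan the supernatant. For a 1 cm path, molar nucleotide is supernatant A262 / 9,820, and molar subunit is (original A280 − supernatant A280) / 50,600. Unless their ratio is near zero, I need a longer borate wash.

I will also watch 340 nm with 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C, ideally by stopped flow. There should be no lag, and five minutes of preincubation with 1 µM UDP-xylose should bring one back. Then I can titrate, using ligand dissolved in the final dialysate.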